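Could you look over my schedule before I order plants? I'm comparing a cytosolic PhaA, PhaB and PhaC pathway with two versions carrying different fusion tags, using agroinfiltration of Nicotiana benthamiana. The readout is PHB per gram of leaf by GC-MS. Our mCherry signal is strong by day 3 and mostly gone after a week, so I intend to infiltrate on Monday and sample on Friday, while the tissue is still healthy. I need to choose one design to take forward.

Sampling at peak expression is the standard choice, but it could leave you with three undetectable yields. PHB forms slowly in the cytosol, and a functional pathway may show none at days 3–5. I would plan around a fortnight.

Use mature leaves on plants four to five weeks old, with roughly ten biological replicates per design and a control lacking the pathway. Bring pathway and P19 cultures to OD600 1.0, combine equal volumes, infiltrate and outline each area.

Most importantly, repeat that infiltration in the same areas on day 5, controls included, using fresh cultures, and wait until day 13 to sample. Score any injury then, rather than cutting the run short in anticipation of it. Weigh and freeze about 100 mg per sample for calibrated GC-MS.

Your untagged reference must exceed the control and the quantification limit before you pick a winner. Don't discard a design over an empty day 13 western.

The separate benefits of repeating and waiting haven't been established, so add earlier harvests and singly infiltrated leaves before dropping either.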